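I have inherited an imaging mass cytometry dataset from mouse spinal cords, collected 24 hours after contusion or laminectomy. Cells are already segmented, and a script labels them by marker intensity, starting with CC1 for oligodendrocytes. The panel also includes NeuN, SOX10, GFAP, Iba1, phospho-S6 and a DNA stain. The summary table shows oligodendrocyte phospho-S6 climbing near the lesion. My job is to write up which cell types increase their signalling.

That first gate worries me. A metal tag does not change what the antibody binds, and grey matter neurons can become CC1-positive a day after contusion. The script would file them as oligodendrocytes, phospho-S6 included, before ever consulting NeuN. It would still perform well on laminectomy controls and injured white matter, so spot checks there would falsely reassure me.

I will rebuild the grey matter oligodendrocyte gate to demand nuclear SOX10 plus CC1. That means drawing grey and white matter masks first and pairing regions by distance from the epicenter.

This behaviour is only thinly documented, so I cannot guess how many cells are affected. I will tabulate NeuN positivity within the old gate for both groups, viewing the images to exclude masks that merge a neuron with its neighbour. Large cells with broad, weakly stained nuclei remain suspect even with little NeuN, which injury can reduce.

Then I will recompute phospho-S6 per animal for neurons and confirmed oligodendrocytes. I will attribute the grey matter rise to oligodendrocytes only if it survives regating.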